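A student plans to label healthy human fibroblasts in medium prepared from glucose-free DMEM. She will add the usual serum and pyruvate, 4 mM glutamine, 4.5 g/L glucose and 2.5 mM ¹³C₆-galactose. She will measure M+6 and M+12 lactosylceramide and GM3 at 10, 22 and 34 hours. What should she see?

A medium built on a depleted base raises the question of whether anything needed is still missing, since an omission can disguise a good producer. A pigment-forming skin yeast, for example, can stay pale on a sparse agar, possibly for want of sulfur. In fibroblasts, glucose restriction reportedly weakens galactose labeling considerably, probably by limiting synthesis.

That effect requires an actual shortage. Dividing 4.5 g/L by 180 g/mol gives 25 mM, so her finished medium has all the glucose of regular high-glucose DMEM.

She should proceed unchanged and expect labeled product to accumulate across the three harvests. Despite the tenfold excess of glucose, label will reach both hexoses, placing over 70% of labeled lactosylceramide and GM3 in her M+12 channels.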